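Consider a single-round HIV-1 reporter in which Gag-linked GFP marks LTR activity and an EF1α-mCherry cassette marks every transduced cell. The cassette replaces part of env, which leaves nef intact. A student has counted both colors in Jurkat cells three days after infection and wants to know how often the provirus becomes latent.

This layout can create the silence it measures. The cassette lies between the tat/rev coding exons, where it can deplete Tat and Rev, so cells look latent for lack of transcription and RNA export. Move it downstream of both second exons, accepting the loss of Nef, and disable env with a separate deletion. Because latency also falls as inoculum rises, titrate both versions and compare the double-positive share of mCherry-positive cells at equal total infection. Laboratories differ on the placement effect, so check your spliced tat/rev RNA against the unmodified parent's.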